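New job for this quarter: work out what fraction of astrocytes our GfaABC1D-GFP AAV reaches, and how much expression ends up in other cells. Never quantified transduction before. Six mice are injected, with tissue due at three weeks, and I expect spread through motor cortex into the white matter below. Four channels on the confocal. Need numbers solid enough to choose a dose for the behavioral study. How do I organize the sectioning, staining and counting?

Measure two things per mouse: efficiency (the fraction of astrocytes that are GFP positive) and specificity (the fraction of GFP cells that are astrocytes), keeping cortex and white matter separate.

- Perfuse, postfix overnight in 4% PFA, sink in 30% sucrose and cut 40 µm coronal sections into six series. Use one to map the spread.
- Stain a second for DAPI, GFP, SOX9 and NeuN, since neurons are the likeliest off-target cells. On a third, swap NeuN for OLIG2, remembering that some astrocytes express it, so score only SOX9-negative cells as oligodendroglial.
- Take 20x or 40x stacks on a randomly placed grid across four to six sections, covering the region your behavioral study needs to reach. Sampling only the bright core inflates efficiency.
- Mark SOX9 nuclei with GFP hidden, then score GFP in each soma. Count blind, aiming for 200 astrocytes and 200 GFP cells per region per mouse. Check individual planes, because astrocyte processes wrap neurons and mimic colocalization in projections.

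Set the GFP threshold on uninjected tissue, and stain a spare series for GFAP and Iba1. Choose the lowest dose that covers the target without gliosis beyond the needle track, fixing your criteria first, such as 90% specificity.

If all six received one dose, you can only accept or reject it. If they're split, trust only large differences and confirm the winner in three or four more mice.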